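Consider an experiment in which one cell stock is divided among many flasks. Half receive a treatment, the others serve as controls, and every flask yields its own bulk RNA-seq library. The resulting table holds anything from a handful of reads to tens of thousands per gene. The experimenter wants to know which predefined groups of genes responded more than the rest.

Before choosing an enrichment test, plot signal-to-noise, (μ1 − μ2)/(σ1 + σ2), against mean count.

Read sampling contributes variance μ and culture differences contribute αμ², where α is dispersion. For fold change f over baseline μ, the score becomes

(f − 1)/[√(f/μ + αf²) + √(1/μ + α)].

Its magnitude grows until μ well exceeds 1/α, so near-identical cultures give abundant, changed genes extreme scores. Label shuffling erases these from the null, producing false enrichment despite ample replication.

If edgeR dispersions are low and the plot keeps widening, use unweighted preranked GSEA, cross-checking with camera for gene correlation.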